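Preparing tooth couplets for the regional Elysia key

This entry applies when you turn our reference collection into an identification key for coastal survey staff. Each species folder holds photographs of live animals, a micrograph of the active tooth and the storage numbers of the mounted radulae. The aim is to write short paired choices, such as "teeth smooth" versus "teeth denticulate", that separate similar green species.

1. Image all accessible, fully formed teeth in both limbs by scanning electron microscopy. The folder picture is insufficient because older, descending teeth can be denticulate despite a smooth active tooth.
2. Mark each position denticulate, smooth after tilting, or unscorable, so that hidden edges never count as smooth.
3. Tally denticulate against scorable teeth per limb in several adults, since nobody knows how common mixed radulae are.
4. Where one animal has both states, say so and build the couplet on other characters. Otherwise, one slug could key out as two species.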